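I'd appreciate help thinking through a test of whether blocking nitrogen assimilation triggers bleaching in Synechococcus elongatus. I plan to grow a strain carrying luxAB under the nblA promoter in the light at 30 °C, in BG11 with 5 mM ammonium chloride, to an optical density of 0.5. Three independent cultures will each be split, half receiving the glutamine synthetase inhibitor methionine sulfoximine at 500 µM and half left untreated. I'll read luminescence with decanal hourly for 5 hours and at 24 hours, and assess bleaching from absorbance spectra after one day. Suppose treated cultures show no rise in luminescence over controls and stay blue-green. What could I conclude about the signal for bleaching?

Both of your readouts require new protein synthesis. The reporter needs fresh luciferase, and bleaching needs NblA to be made before phycobilisomes can be dismantled. A negative result is therefore informative only if the treated cells can still respond.

At 500 µM, that is doubtful. Methionine sulfoximine is actively taken up and inhibits glutamine synthetase essentially irreversibly, so low micromolar concentrations can already restrict assimilation. Your dose is roughly a hundred times that. Cells deprived of external nitrogen can still recycle internal ammonium through this enzyme, whereas an abrupt, complete block cuts off the glutamine needed for translation. Continued illumination can then damage photosynthesis that the cells cannot repair, and luciferase also needs reduced flavin to glow. Poisoned cells could stay blue-green and show no induction even with the starvation signal present. Your untreated controls would not reveal this.

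I would run a dose series, for example 0.5, 2, 10, 50 and 500 µM, alongside cells washed into nitrogen-free medium. Add 500 µM inhibitor to a portion of those starved cells too. If it prevents their normal induction and bleaching, that dose suppresses the response. Check recovery by washing and plating.

As planned, the negative result would tell you little about the bleaching signal, and it would not show that blocking assimilation is insufficient. A lower dose may well induce both nblA and bleaching.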